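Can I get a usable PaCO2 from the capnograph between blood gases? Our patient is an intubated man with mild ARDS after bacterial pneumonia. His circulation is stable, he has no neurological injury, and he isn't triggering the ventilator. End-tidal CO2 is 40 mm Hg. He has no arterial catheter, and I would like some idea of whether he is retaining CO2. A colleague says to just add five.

Adding five suits routine anaesthesia. In ARDS the gap is typically twice that, and it widens as CO2 rises. You can get closer by reading the breath after a long inspiratory pause, provided he can tolerate one.

1. Leave FiO2 alone and set a rate of 10 with I:E 1:2, so he exhales for 4 seconds.
2. Hold at end-inspiration for a full 10 seconds. Lengthening expiration alone seems to do only part of the job.
3. Take the value at the very end of the first breath out. Look for a plateau and no effort on the flow trace, since effort can lower it.
4. Put his settings back, and don't average back-to-back attempts.

Don't add the usual gap to that number. The gap doesn't behave like fixed dilution, and this reading already averages 1–2 mm Hg above arterial, give or take 6–7 in an individual. Anything over 48 suggests hypercapnia, but that cutoff misses about a quarter of cases.

Support in ARDS is limited and confined to COVID-19, so try it just after his next arterial sample and compare. Use blood whenever tight control matters.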